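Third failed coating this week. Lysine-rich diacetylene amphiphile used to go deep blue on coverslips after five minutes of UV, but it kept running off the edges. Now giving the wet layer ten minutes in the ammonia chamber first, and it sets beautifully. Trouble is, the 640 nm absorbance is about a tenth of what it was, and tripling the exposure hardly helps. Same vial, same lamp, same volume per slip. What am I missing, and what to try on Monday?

The ammonia step is probably setting the molecules in the wrong packing. Deprotonating the lysines gels the layer quickly, but diacetylenes only polymerize when stacked at the right spacing and angle, so extra UV can't rescue a badly packed gel. Your runny solution evidently already had reactive packing and needs no gelling to polymerize. The other good possibility is that polymer still forms, but high pH turns it red.

On Monday, I'd work in this order:

1. Take a full spectrum of a failed slip. A strong band near 540 nm means red polymer, whereas little absorbance at either wavelength means poor polymerization.
2. Make one slip the old way. If that also fails, check the lamp output and make fresh solution.
3. Irradiate first, then give just enough ammonia to set it. This is my best bet for a fix, although the base may redden it. Hold the liquid in a silicone well or inside a hydrophobic pen ring.
4. If it must set first, try 30 seconds, one minute and three minutes over more dilute ammonia. Air the slips in a humid box to let ammonia escape, then irradiate uncovered. The best pH depends on the sequence, so also irradiate aliquots at pH 5, 7, 9 and 10, and choose by absorbance from 400 to 700 nm and the 640 to 540 nm ratio.

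If every ammonia treatment costs you the blue, skip it and keep the well, or dry down thin coats on freshly cleaned glass before UV. Soak a finished slip in your working buffer before making a batch, since an ammonia-set layer can redissolve as the lysines recharge.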